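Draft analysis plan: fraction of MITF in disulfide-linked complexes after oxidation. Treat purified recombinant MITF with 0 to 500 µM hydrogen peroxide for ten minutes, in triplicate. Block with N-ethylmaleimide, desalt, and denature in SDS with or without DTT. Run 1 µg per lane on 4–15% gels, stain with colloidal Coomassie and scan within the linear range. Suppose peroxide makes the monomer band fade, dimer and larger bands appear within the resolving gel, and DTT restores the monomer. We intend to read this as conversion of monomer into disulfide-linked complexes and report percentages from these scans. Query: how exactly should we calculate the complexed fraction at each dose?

I first need to know whether a microgram of MITF gives about the same signal as monomer and as complex. Direct Coomassie staining involves no transfer step or antibody epitope, and dye binding depends largely on basic and hydrophobic residues, so disulfide formation should change it little. Within the linear range, intensity should track protein mass. A dimer already carries twice the stain, so dividing by subunit number would be wrong.

Could the lanes differ because of handling? N-ethylmaleimide limits disulfide formation and exchange during denaturation, and desalting removes peroxide. Large aggregates could escape measurement, but the products enter the resolving gel and DTT restores the monomer, which argues against major loss or irreversible crosslinking. Untreated protein may contain some air-oxidized dimer, so its value should be measured like any other dose. I am fairly confident that the intended reading holds and the analysis can go ahead.

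For each lane without DTT, I would integrate the background-subtracted monomer signal, M, including any faster-migrating, internally oxidized monomer. I would then integrate everything from the dimer upward, including smear, as C, keeping the boundaries consistent across lanes. The complexed percentage is 100 × C/(M + C). Taking both terms from the same lane cancels loading differences.

The matching DTT lane gives the reduction-resistant percentage by the same formula. If that is appreciable, I would subtract it to obtain the disulfide-linked percentage, although with full restoration it will be negligible.

I would calculate each replicate separately and report the mean and standard deviation of the three values at every dose, including zero, as the percentage of MITF mass in DTT-reversible complexes.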